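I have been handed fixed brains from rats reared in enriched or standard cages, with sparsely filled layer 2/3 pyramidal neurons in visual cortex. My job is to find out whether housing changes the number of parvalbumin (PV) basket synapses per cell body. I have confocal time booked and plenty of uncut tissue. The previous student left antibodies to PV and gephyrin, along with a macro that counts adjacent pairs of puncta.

The macro assumes that every synapse shows gephyrin. In mouse neocortex, roughly a fifth to a third of real somatic inhibitory synapses show none, and those that do tend to have larger boutons. If housing altered only gephyrin content, I could mistake that for a change in synapse number. Counting everything that touches would admit boutons serving neighbouring cells, so I need different postsynaptic evidence.

I will image the fill with PV, VGAT and the GABA-A receptor α1 subunit, putting gephyrin in a fifth channel or a companion series. With gephyrin hidden, I will reconstruct each soma and mark all touching boutons positive for both PV and VGAT. I should repeat this at several size cutoffs, since a strict one preferentially drops gephyrin-negative boutons.

My deciding criterion will be α1 lying between the bouton and that particular soma. This needs validating at confocal resolution, so I will set the distance limit against shifted-channel controls, which reveal chance matches. Only afterwards will I step through every plane of each contact and note whether gephyrin is detected.

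For each cell and rat, I will report appositions, receptor-confirmed synapses and the gephyrin-positive fraction separately. That fraction varies too much for a fixed correction.

My rough guides from mouse are 100 appositions per layer 2/3 soma, with gephyrin at two thirds to four fifths of verified synapses and perhaps under half of confocal appositions. I must not adjust thresholds to force full overlap. Bright gephyrin on nearby dendrites at the same depth would argue against failed staining.

The evidence is thin, labs disagree, and rat visual cortex needs its own calibration. Before calling any count absolute, I will have some negative contacts examined by array tomography or serial electron microscopy.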